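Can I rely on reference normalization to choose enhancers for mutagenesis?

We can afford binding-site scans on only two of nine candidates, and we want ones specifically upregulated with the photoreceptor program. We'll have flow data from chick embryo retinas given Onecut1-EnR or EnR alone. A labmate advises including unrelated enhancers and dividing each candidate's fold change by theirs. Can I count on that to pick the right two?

Include the unrelated enhancers, definitely. The division is a sensible first analysis, but it doesn't guarantee specificity.

The references show whether your candidates' rise is shared. With this fusion, expect about a doubling to quadrupling for several enhancers, including the bipolar one from Chx10, while an enhancerless plasmid shows essentially nothing. Use two or three from different cell types, with your backbone and countable baselines, under both effectors. Fold change is mean percent positive with the fusion divided by the EnR mean.

When the references rise together, a candidate-to-reference ratio whose confidence interval lies wholly above 1 demonstrates that the candidate rises more. Reading that as specific assumes it experiences the same background. Division may also remove true biology, because nobody has settled whether the shared rise comes from blocking Onecut1, so retain the raw values.

If the references rise together, spend your scans on candidates that clearly exceed them. If all stay flat, choose by the plain EnR comparison. If they conflict, test your favorites with an independent Onecut1 knockdown and scan those that still rise.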